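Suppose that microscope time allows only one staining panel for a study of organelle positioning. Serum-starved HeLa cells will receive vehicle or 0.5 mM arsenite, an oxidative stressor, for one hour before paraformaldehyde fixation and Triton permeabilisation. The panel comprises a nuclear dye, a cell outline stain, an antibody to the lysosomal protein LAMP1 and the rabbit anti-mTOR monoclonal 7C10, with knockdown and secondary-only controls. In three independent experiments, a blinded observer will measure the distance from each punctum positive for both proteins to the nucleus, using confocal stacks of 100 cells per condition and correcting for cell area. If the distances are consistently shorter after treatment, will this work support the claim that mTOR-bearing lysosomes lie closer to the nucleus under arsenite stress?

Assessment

Serum starvation could leave you little to measure if it drove mTOR off lysosomes. However, recruitment there depends mainly on amino acids acting through the Rag GTPases, and withdrawing serum leaves the medium's amino acids in place. You should have double-positive puncta in both conditions. Triton removes membrane lipids, but crosslinked LAMP1 and mTOR generally remain detectable, and 7C10 works well for this staining. Your knockdown and secondary-only controls cover specificity.

Arsenite also induces stress granules, which can recruit some mTOR and often gather near the nucleus. Scoring mTOR alone could confuse those with lysosomes. Granules lack LAMP1, though, so requiring both signals excludes most of them. An occasional granule may sit too close to a lysosome to resolve, but confocal sectioning limits chance overlap, and such pairs are unlikely to dominate the ordinary lysosomal signal.

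Stressed cells may retract, bringing everything closer to the nucleus simply because there is less room. Your outline stain and area correction address that, while the stacks keep puncta above the nucleus from being mistaken for ones touching it. Crowded lysosomes near the nucleus may also merge into single spots. That would undercount the closest objects and tend to shrink an inward shift, so it would be unlikely to create your result.

Finally, the population being scored could change, with mTOR leaving peripheral lysosomes or joining central ones while the organelles stay put. That would matter if you were claiming that arsenite causes their transport. Your claim concerns only where mTOR-bearing lysosomes lie, and it holds by either route. Blinding and agreement across three independent experiments also make observer preference or one unusual culture an unlikely explanation.

Yes, consistently shorter distances would support the statement that mTOR-bearing lysosomes lie closer to the nucleus under arsenite stress in these cells. I am confident that the panel fits that claim, and you can go ahead as planned.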